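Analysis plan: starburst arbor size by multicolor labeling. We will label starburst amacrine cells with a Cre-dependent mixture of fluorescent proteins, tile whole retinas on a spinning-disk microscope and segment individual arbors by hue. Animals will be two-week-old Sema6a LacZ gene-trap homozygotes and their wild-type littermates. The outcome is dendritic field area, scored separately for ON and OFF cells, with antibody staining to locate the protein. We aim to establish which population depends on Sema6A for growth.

The trap comparison will not decide whether OFF cells need the gene. They look normal in this line despite its ON-cell defects, yet germline deletion nearly halves their area at two weeks. Antibody staining can also miss their protein, so the original design could make a shared requirement appear ON-specific. Residual trap function is the likely reason the alleles disagree, although background, age or sampling could contribute.

**Animals.** We will add a deletion cohort by crossing a floxed male to a Sox2-Cre female, backcrossing to C57BL/6 for five generations and intercrossing. Protein loss in homozygotes will be confirmed by western blot, with a validated antibody or tag and a positive control.

**Primary contrast.** Deletion homozygotes will be compared with wild types within each cell type, treating the mouse as the independent unit.

**Expression.** Stacks will include the dendrite side of each soma, since even tagged protein can appear absent from the middle of a positive cell. Negative staining will be rechecked across development with a tagged allele or single-cell RNA sequencing. We chose these because both detect OFF-cell expression, without relying on a direct test against the antibody in those cells.

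**Allele contrast.** The case for deletion does not come from a matched comparison with the trap, so we will run both mutants and wild types on one background, at one age, with identical labeling. Stronger defects in the deletion will mean switching to it. Equal defects will permit either allele, and normal arbors in both will be reported as no defect under these conditions. RT-qPCR may reveal leftover normal transcript, but a negative result will not clear the trap, because a fusion protein could be active.

**Decision rule.** Any statement that a population grows normally without Sema6A will be based on the verified deletion.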